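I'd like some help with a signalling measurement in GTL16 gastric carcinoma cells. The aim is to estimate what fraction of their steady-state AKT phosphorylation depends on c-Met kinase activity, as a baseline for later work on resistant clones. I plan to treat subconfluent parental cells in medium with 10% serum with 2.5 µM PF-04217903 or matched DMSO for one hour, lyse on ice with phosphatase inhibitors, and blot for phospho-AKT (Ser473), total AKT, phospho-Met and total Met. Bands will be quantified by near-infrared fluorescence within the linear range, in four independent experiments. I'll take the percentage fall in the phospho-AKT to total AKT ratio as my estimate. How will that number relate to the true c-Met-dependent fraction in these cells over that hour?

The estimate needs inhibition that is complete, selective and long enough for AKT to respond. PF-04217903 is highly selective for c-Met and acts at low nanomolar concentrations, so 2.5 µM should saturate it even in serum, which your phospho-Met blot will confirm. AKT is dephosphorylated within minutes of losing its input, whereas compensation through increased receptor expression generally takes many hours. Any serum-driven signal that remains is properly counted as c-Met independent, and linear detection normalised to total AKT keeps the ratio quantitative.

Your percentage fall should therefore closely match the true c-Met-dependent fraction, within blotting error, and in these MET-amplified cells it should be most of the signal.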